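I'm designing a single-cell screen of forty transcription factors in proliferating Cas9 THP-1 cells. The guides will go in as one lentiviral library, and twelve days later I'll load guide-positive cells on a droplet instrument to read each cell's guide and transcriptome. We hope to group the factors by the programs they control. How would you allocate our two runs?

Put one run on day 4 after infection and one on day 12, using the same culture with safe-locus guides included. If essential knockouts would die sooner, sampling them on day 2 is workable.

Day 12 alone could make active factors look silent. Gata3's knockout signature in mouse Hoxb8-FL pools can appear on days 3–5 and be lost from day 7. Experience differs among labs, so check for this in THP-1 by comparing each factor's effect against same-run controls. Group factors using the early data, adding late data only where responses hold.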